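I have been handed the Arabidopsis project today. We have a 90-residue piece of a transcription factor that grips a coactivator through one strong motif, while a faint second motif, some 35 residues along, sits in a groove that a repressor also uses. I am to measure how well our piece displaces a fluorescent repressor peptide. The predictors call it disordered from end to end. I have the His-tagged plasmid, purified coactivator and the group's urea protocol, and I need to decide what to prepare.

Ordinarily I would purify in urea, dialyze and confirm binding, but the strong motif could pass that check alone. If local structure lines up the two motifs, dialysis may not bring it back, and I would underestimate the very competition I am measuring.

So I will lyse cold with lysozyme and keep urea, guanidine and heat away through to storage. A weak-motif deletion and an inactive-anchor mutant will get the same handling.

I need two measurements. One is overall affinity, taken in solution without washes. The other is the competition constant at the groove, fitted from a polarization titration after I measure the repressor peptide's affinity for this batch of coactivator. If the motifs cooperate well, the two constants should be close, and the deletion should bind more weakly. Tight binding with poor competition would suggest that the second motif is mostly out of its groove.

The evidence for such damage is narrow, and my protein may tolerate urea. Running a urea batch beside the native one in the groove assay would tell me.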